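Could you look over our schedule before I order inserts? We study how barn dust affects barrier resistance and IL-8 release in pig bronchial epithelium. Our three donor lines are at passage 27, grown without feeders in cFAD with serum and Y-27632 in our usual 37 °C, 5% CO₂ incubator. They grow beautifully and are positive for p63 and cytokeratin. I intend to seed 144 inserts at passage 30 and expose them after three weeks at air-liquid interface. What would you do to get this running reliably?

Hold the large order and start fresh isolates at 2% O₂. Your incubator supplies roughly ambient oxygen, and pig airway cells expanded that way for 30 passages almost always peel off within about two weeks of airlift, before your exposure would begin. Good growth and markers are entirely compatible with that outcome. Neither inhibitor nor low oxygen during differentiation rescues such cells, and I would not count on moving them at passage 27.

Here is the plan I suggest.

1. Put new bronchial isolates straight into a humidified incubator at 37 °C with 2% O₂, 5% CO₂ and the remainder nitrogen. If you have very early vials, use them around passage 2 with Y-27632 in the meantime, when oxygen history matters little to the barrier.
2. Use collagen I and 3:1 DMEM:F12 with 10% serum, your cFAD supplements and 10 µM Y-27632. Expect a mixture of cell shapes until passages 10 to 13. Bank regularly, because the onset of failure has not been mapped.
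3. Load inserts with 200,000 cells/cm². Once they are confluent, in two to four days, supply differentiation medium only from beneath.
4. Transfer those inserts to your usual incubator and leave Y-27632 in. Late-passage layers generally turn leaky without it.
5. Before scaling up, watch a few inserts per donor at your chosen passage for three weeks or more, with and without inhibitor. Multiply the sample-minus-blank resistance by membrane area. Good layers can stay above 1,000 Ω·cm², while failing ones approach baseline by day 14. Stain for cilia and for mucins, allowing for weaker differentiation than in young cells.

Include your existing lines in a small pilot too, since this advice has a narrow evidence base. Finally, match oxygen history between dust and control wells. Baseline IL-8 may be only about a third as high in cells grown at 2%.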